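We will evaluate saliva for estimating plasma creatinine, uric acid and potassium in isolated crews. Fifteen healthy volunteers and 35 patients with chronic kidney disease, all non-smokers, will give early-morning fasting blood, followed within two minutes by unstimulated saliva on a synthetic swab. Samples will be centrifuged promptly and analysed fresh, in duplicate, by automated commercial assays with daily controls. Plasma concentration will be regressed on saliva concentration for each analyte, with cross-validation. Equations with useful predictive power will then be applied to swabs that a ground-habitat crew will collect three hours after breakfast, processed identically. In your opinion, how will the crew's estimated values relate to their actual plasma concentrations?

Let's ask what our equations rely on. They are built mostly on kidney patients, whose wide concentration range can produce excellent cross-validation. Our presumably healthy crew lacks that range. Their salivary creatinine, roughly 5–10 µmol/L, also sits near the floor of assays designed for plasma, so noise can match the real differences between people. Salivary potassium mainly reflects duct secretion and may yield no useful equation. Uric acid has the best chance.

We also assume a constant saliva-to-plasma relationship. Early fasting saliva flows slowly and is relatively concentrated. Three hours clears most direct effects of breakfast, but it does not restore that early-morning state. Salivary concentrations could be lower by roughly tens of percent while plasma barely moves, which is comparable to the healthy variation we want to measure.

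So we should expect plausible-looking estimates that track individual plasma values poorly, especially for creatinine and potassium. The later collection will probably pull estimates down, most visibly for uric acid, although a patient-dominated intercept could offset or reverse that. We need paired blood and saliva from healthy people at the crew's collection time to establish the net bias, and should refit the equations on those samples before using them.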